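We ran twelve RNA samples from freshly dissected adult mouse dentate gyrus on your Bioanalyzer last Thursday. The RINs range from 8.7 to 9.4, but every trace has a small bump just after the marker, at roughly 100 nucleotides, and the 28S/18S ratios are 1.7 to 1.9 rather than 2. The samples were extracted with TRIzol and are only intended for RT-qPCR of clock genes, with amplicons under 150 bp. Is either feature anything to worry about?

No, neither is a concern, and all twelve samples are fine for RT-qPCR.

The bump at around 100 nucleotides is small RNA, mostly tRNA and 5S and 5.8S rRNA. TRIzol recovers these well, whereas standard columns lose much of the RNA below 200 nucleotides. Degradation would instead show as a raised baseline and a shrinking 28S peak, with lower RINs.

Ratios of 1.7 to 1.9 are normal for good tissue RNA, which often falls short of the textbook 2. RINs of 8.7 to 9.4 are excellent, and amplicons under 150 bp would tolerate considerably worse.

Go ahead with reverse transcription, using the same input for every sample, typically 200 to 500 ng, and doing all twelve in one batch. TRIzol can carry over genomic DNA, so treat with DNase if you haven't already and include no-RT controls. If you're comparing times of day, check that your reference genes stay flat across them, since a rhythmic reference can distort clock gene profiles.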